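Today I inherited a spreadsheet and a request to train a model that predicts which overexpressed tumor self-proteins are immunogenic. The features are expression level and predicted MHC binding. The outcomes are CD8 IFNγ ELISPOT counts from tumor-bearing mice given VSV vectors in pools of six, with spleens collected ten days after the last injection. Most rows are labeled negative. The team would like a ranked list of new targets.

A model trained today could learn to reject good antigens that are merely slow. Responses to VSV-delivered self-antigens can expand while antiviral cells contract, so a candidate at one-sixth dose might be invisible on day 10 and detectable on day 30. I'll relabel those negatives as unresolved. Before training, I'll request harvests about 30 days after final dosing, scored against time-matched irrelevant-vector controls, with remaining negatives retested singly at full dose. How often this delay occurs is unknown, so I'll check how many labels change.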